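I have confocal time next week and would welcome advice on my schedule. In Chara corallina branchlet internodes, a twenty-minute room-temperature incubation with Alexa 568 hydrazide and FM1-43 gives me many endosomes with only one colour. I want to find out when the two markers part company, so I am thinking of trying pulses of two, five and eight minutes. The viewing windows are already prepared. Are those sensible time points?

I would spend the session testing whether the markers part company at all. Alexa 568 hydrazide needs around half an hour of loading, probably because the wall slows it. Your vesicles may simply have formed while only one dye was abundant at the membrane, and shorter pulses would not resolve that.

Switch to the smaller Alexa 488 hydrazide at 2 mM, paired with 10 µM FM4-64. Above all, let the two soak in together for 45 minutes on ice, using cells already chilled for ten minutes. Endocytosis then restarts with both in place. Before warming, rinse for ten minutes in ice-cold medium and inspect one cell, which should have no cytoplasmic dots. Image after about 40 minutes at room temperature, scanning quickly so that streaming does not separate the colours.

Run a warm pulse with this same pair and chase, and compare the fraction of Alexa endosomes carrying FM4-64 in each cell. Near-complete overlap after ice points to a labelling or detection effect, though some sorting remains possible. Pursue any remaining mismatch once longer cold incubations stop reducing it and you have checked sensitivity.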